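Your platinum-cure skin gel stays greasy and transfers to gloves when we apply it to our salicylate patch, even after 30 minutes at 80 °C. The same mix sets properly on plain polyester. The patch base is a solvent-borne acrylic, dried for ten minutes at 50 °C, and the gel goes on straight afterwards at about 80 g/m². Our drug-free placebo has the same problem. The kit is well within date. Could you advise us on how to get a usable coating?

Something in the acrylic base is most likely inhibiting the platinum catalyst. Your polyester control clears the mix, and the placebo shows that salicylate isn't the main cause. Ten minutes at 50 °C is mild drying, so I would suspect retained solvent, monomer or a volatile stabiliser first, then a nonvolatile adhesive component. Your thin coat probably adds to this, as more of the gel lies close to the acrylic. Treat 100 g/m² as borderline, though the limit depends on your materials and cure.

Dry some evenly coated placebo for about an hour at 80 °C, aiming for under 1% residual solvent. Cool it, then coat and cure it beside a normally dried piece, trying both 80 and 150 to 200 g/m² on each. Adopt whichever combination sets and peels from a test surface without transfer. Recheck drug content afterwards, particularly with methyl salicylate, which evaporates readily and may need longer, cooler drying.

Keep curing the gel directly on the acrylic if you can, because separately cured gel can bond poorly and stay on the skin when the patch is removed. If all the samples stay greasy, screen other acrylic grades, avoiding amine, sulfur and organotin ingredients.

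Only if that fails, or the drug can't tolerate the heat, try curing on a compatible fluorosilicone liner and rolling the gel onto the dried acrylic at room temperature. Try a small piece first to confirm that the liner releases, and repeat the peel check after 24 hours and after warm storage.

Longer baking rarely rescues inhibited gel, so discard the greasy sheets. Once the gel sets cleanly, measure salicylate release, since a continuous silicone layer may slow it.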